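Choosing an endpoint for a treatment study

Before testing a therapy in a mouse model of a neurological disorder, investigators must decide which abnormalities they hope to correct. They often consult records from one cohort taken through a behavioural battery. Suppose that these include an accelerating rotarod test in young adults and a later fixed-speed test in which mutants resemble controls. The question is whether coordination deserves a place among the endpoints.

Test a naive cohort at the intended assessment age before discarding coordination. Even brief experience on another rotarod protocol may allow mutants to match controls across a demanding range of speeds, since equal practice can help the impaired group more. A treatable deficit could thus be overlooked. Where fresh animals are unavailable, run an unfamiliar task, such as a rapidly reversing rod, together with the familiar one. Support for this effect is still slender, so the existing record proves no hidden impairment. Describe it as a null in trained animals, and choose the endpoint after the check.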